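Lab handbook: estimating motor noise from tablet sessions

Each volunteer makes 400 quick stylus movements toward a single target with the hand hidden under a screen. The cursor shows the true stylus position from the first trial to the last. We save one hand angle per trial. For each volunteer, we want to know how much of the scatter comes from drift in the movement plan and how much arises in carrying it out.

1. Fit constant planning and execution variances, because these reaches are unperturbed. That assumption becomes risky under a rotation, where planning noise appears to grow with the fast adaptive state and gets miscounted as execution noise. A truthful cursor keeps that state near zero.

2. Use y = x + v and x_next = ax − by + w, where y is hand angle relative to the target, x is the plan, a is retention and b is error sensitivity. The noises are separable because planning noise w persists, whereas execution noise v carries forward only through corrections.

3. Maximize each volunteer's likelihood with a Kalman filter. Let v enter both equations, since people correct their own execution errors.

4. Set the filter gain to zero on missing trials. Deleting them would join trials that were not neighbors.

5. Simulate and refit sessions to learn how precise the estimates are.

6. Report Var(w) and Var(v). One pair per volunteer is appropriate because conditions never change.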